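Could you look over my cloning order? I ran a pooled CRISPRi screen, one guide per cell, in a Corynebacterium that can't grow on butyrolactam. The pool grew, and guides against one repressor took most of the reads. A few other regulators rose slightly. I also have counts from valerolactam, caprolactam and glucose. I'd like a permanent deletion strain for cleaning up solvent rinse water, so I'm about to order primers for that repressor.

Order primers for a second repressor too. Outgrowing stalled cells takes very little growth, and single guides never test two knockdowns together. Among regulators with normalized log2 enrichment above 1 and convincing statistics, pick one that rises strongly on another lactam, stays flat on glucose, and borders genes complementing your winner's targets. Build both single deletions and the double now, since the partner may matter only in combination. That outcome has little precedent, so compare replicated growth with wild type on each lactam, and keep a single if it does as well.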